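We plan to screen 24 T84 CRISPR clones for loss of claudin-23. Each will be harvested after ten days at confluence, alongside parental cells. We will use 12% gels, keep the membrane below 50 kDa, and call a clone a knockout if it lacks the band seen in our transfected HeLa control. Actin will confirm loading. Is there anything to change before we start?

**Best answer:** Most people would worry that expression varies with differentiation, but your matched harvests take care of that. I would question using one sample type to dictate what counts as present in another. A criterion transplanted like this fails the true cases that don't resemble its source, and fails them consistently. The pocket-finding program FTMap illustrates the problem. A score requirement taken from soluble proteins discards many real drug-binding sites in membrane receptors, probably because their share of the simulated probes is diluted.

Your transplanted criterion is the HeLa band's height. Since you score absence as success, missing the native protein would make unedited clones look like knockouts. The parental lane would probably be blank as well, leaving the screen unreadable.

Expect endogenous claudin-23 in T84 at around 130 kDa, on the piece you meant to discard, even though the transfected protein runs at 32 kDa. It probably travels as an SDS-stable oligomer. The position rests on one antibody in this one line, so establish it yourself. Use gels and transfer conditions suitable for 15 to 250 kDa, and keep the membrane whole. Compare a non-silencing control with two independent knockdowns to find the band that depends on claudin-23. Then shortlist clones that lose that band, and confirm that their junctional staining disappears too.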